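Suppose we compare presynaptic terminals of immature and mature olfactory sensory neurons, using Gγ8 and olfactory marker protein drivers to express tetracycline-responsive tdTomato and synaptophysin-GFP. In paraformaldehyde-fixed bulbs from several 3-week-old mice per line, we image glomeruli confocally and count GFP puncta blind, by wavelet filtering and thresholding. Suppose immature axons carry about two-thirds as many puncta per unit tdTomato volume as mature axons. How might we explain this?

I first want to compare the timescales. A sensory neuron takes roughly a week or a little more to mature, and its axon reaches the bulb during the later part of that period. A terminal can assemble within hours, but building an arbor takes days. Immature axons have therefore had time to make many synapses without necessarily reaching their final density.

Could I be counting transport packets, or missing terminals? A terminal holds roughly tens to hundreds of vesicles in a cluster around half a micrometre to a micrometre across, whereas a travelling packet usually carries much less membrane. Filtering and thresholding should favour terminals. For packets to explain the immature signal altogether, they would have to be both terminal-bright and nearly as common as mature synapses, which seems unlikely. If a fifth of immature puncta were packets and none of the mature ones were, the ratio would fall to about one-half, leaving the interpretation intact. Conversely, erasing the difference requires missing an extra third of immature terminals. Reporter synthesis and fast axonal transport take hours to a day or so, against days of expression, so I doubt that labelling lags that badly. Comparing intensity distributions and bassoon colocalisation would check both possibilities.

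I also wonder about the ratio itself. Growth cones add tdTomato volume with few terminals, but that is part of being immature, and simply means I should report density per volume. Crowded puncta can merge under confocal resolution, but this should mainly undercount the more densely labelled mature axons and shrink the difference.

I would explain the result as ongoing synaptogenesis. Immature neurons already form substantial numbers of presynaptic terminals in glomeruli, while some of their axonal volume is still growing and exploring, and density rises as terminals are added and stabilised. The counts alone do not tell me how strongly those terminals transmit.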